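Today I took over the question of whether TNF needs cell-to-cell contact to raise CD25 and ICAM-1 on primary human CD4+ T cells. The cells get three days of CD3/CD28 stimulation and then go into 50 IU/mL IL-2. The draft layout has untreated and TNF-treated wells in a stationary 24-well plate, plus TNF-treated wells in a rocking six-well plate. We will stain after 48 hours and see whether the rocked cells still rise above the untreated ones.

What would rocked cells look like without TNF? The draft assumes that they would match the stationary control, but I expect both markers to be lower, despite the stimulation and IL-2. TNF might lift them only as far as the stationary baseline, and I would wrongly conclude that the response needs contact.

The essential addition is therefore an untreated rocked arm. I will also put all four arms in one plate format, with equal volumes and densities from each donor's activated pool.

At the split and at 48 hours, I will collect intensity for all live singlets as well as percent positive. Untreated log2(rocked / stationary) gives the baseline shift. Then log2(TNF / untreated), worked out separately for each condition, gives the responses to compare within donors.

This expectation rests on little evidence, and other labs' experience varies, so I will pilot it while checking clusters and viability. If the baseline sinks, any remaining difference reflects motion, contact and activation together. I would then try LFA-1 blockade in stationary wells before calling the response contact dependent.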